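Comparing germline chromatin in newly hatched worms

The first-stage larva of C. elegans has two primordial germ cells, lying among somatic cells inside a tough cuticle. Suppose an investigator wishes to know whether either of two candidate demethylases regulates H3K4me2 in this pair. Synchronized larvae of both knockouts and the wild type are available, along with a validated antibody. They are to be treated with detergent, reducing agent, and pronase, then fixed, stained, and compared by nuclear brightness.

A fair comparison requires similar permeability, which identical incubation does not ensure. Some strains are ready after 7 minutes of pronase, others require 15–30, and an occasional strain is still intact at 30. Genotype is no guide. Too little digestion imitates loss of the mark, whereas too much destroys the anatomy.

Each sample is therefore digested until it reaches the same appearance. Similar pellets, none above 40 µL, receive SDS-DTT for exactly 2 minutes and five egg buffer washes. They are then incubated at room temperature in 100 µL of 15 mg/mL pronase E, with several passages through a 25-gauge needle each minute. Every few minutes, a droplet from each tube is examined. When fragments and single cells first become more numerous, that tube receives 900 µL L-15 with fetal bovine serum and is washed and fixed.

Somatic staining confirms antibody entry, and blank larvae from an undigested sample count as technical failures. Because the influence of digestion time on staining has not been systematically tested, investigators should record it and check whether germline-to-soma intensity ratios follow it across replicates of one strain.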